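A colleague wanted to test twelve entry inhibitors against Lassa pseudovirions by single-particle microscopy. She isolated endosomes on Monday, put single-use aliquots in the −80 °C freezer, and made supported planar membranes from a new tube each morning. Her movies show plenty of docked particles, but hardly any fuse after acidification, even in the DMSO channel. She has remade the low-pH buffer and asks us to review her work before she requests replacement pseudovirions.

Endosomes that have been frozen can form membranes that dock virus normally yet no longer support fusion. Her storage step is therefore the first suspect. Binding needs only accessible attachment sites, whereas fusion needs the vesicles to spread into a sound bilayer. Freezing may disturb that spreading, although the mechanism is unknown. She should check whether her membranes have lost their smooth appearance.

The essential change is to isolate again and keep the endosomes at 4 °C. They remain usable there for up to two weeks, so she can still test all twelve compounds on one preparation, making membranes as needed. New particles will not rescue damaged endosomes.

On the first day, and at every later session, she should confirm that the membrane is smooth and measure fused particles divided by docked particles in DMSO. Inhibition is 1 − (treated efficiency / same-day DMSO efficiency). She can plan on losing about a quarter of the fusion over two weeks, but that figure rests on limited evidence and cannot replace daily controls.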